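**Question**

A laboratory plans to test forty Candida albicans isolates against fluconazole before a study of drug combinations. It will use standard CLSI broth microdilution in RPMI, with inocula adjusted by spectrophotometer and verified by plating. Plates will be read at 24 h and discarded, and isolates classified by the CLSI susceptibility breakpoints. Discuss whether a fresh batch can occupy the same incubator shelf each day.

**Model answer**

Uneven inocula can shift inhibitory concentrations, but these are standardised and verified.

The plan does take a single early look at an inhibition that may later relax, much as chilled fruit flies resume making yolk while still in the cold. That misleads when the early reading is used to claim an enduring effect. Thus fluconazole plus cyclosporin A can kill well at 24 h yet regrow, and partners intended to give lasting killing must be ranked by viable counts at 72 h.

No such claim is made here. The isolates are being classified against breakpoints that apply to the 24 h reading. Slow growth appearing days later reflects tolerance, a separate property that does not alter the category. The daily schedule is sound: include the usual quality-control strains, read at 24 h, and load the next batch.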